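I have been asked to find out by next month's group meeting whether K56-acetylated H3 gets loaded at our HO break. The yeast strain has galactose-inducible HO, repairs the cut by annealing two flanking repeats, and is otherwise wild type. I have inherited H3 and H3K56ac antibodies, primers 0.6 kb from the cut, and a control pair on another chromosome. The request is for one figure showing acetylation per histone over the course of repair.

My first instinct is to add galactose and watch the ratio climb, since reassembly needs this modification. But needing a mark does not mean keeping it. Sirtuins, probably Hst3 and Hst4, seem to take it off almost as the histones land, so I could do everything properly and get a horizontal line. Would the checkpoint save me by lowering Hst3? With just one repairable cut, I should expect that line anyway.

So the decision that matters is to inhibit the sirtuins. I will set up two flasks from one starter, one plain and one with 25 mM nicotinamide. Adding the drug with the galactose and leaving it in will cover all of reassembly.

I need cutting and repair measured in both flasks, in case their schedules differ. Besides an uncut sample, I will bunch my harvests around the first appearance of product. The drug will not hold the signal indefinitely, possibly because those histones get swapped out, so a next-morning harvest could miss everything.

Each lysate will feed both IPs. For each primer pair I will work out R = (H3K56ac IP/input)/(H3 IP/input) and divide by the uncut R. The control locus gets its own panel, where any global drug effect will be visible. I will also save cells for a Rad53 phosphorylation blot, to learn whether the treatment disturbs checkpoint signaling.

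What would convince me is a passing bump that depends on nicotinamide and has no match at the control. For whether nucleosomes came back at all, I will look at H3 dropping and recovering. If neither flask gives a bump, I will blot bulk H3K56ac to see that the drug worked, try the antibody on an rtt109 deletion, and check whether my amplicon is transcribed, which could raise the baseline.

This reasoning rests on little beyond one break in one background, so I will let my own time course set the peak's size and position. My legend can say that fast deacetylation is inferred, but it cannot assign a rate or an enzyme.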